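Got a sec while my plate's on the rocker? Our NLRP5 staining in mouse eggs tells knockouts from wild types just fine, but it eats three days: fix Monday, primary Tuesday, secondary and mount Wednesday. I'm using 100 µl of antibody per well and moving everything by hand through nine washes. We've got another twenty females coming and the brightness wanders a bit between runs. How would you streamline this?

I'd stain each collection the day you fix it, with one hour of primary at room temperature. NLRP5 (MATER) is abundant, so that's usually enough. A night in primary, or in buffer beforehand, can give it a falsely bright cortex and dim interior, probably because incompletely fixed protein moves. Your genotype call may survive that, but brightness and localisation may not, so group the twenty females into a few collection days and avoid banking fixed eggs.

Fix each collection for exactly the same time, say 30 minutes in 4% paraformaldehyde. Permeabilise in 0.5% Triton for 30 minutes, block for an hour and go straight into primary. Wash, give the secondary an hour with Hoechst included, wash and mount. If you need to pause, hold the eggs overnight in buffer at 4°C after the primary.

Cut the nine washes to one rinse after fixation and two or three ten-minute washes after each antibody, using about 500 µl with minimal carryover. For antibodies, use 10 to 15 µl in a humidified Terasaki plate at your current dilution, with one well per female. Move each group in a single pipette load, and keep BSA or PVA in the washes so the eggs don't stick. If transfers are still the bottleneck, mesh-bottomed baskets move whole groups at once, although they need more antibody.

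The wandering brightness most likely comes from variation in fixation, waiting time, antibody dilution or imaging. Use single-use fixative aliquots, one antibody master mix per batch and saved confocal settings, and image at the equator after a consistent delay. Include wild type and knockout controls every time. If you're quantifying, subtract the knockout background and normalise to that run's wild type mean, treating each female as a replicate.

Finish today's plate as usual, then split the next collection between the old and short protocols. The timing effect varies between labs, so compare cortex to interior brightness in both groups. If the genotypes separate just as cleanly and the interior stains at least as well, switch.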